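Digests of the milk protein lactoferrin are screened to find antibacterial ingredients. The heating that customarily ends digestion can greatly weaken them, possibly by unfolding active fragments, although the best-known peptide tolerates heat. A good candidate then looks poor.

Yeast membranes are assayed for the proton pump Pma1. Frozen storage lowers its activity, and in membranes from starved cells can leave none detectable, while other enzymes keep supplying a reassuring signal.

In both, something survives routine handling and disguises what has gone.

**Exercise.**

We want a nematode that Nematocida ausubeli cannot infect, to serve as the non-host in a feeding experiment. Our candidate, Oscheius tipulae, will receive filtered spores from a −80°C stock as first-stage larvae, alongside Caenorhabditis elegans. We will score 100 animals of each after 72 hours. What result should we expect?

**Solution.** Here too, treated material stands in for fresh, so its most fragile ability may be missing. The spore stock corresponds to the digest, and infection of C. elegans to the surviving enzyme signal. Expect infected controls and quite possibly no infected O. tipulae, tempting us to adopt a weak host as our non-host.

Storage at −80°C can erase infectivity for O. tipulae, and a permissive control cannot exclude this. The evidence is slight, and either freezing or ageing could be responsible. Before calling any candidate uninfected, purify spores from live cultures and plate them that day, never frozen, at equal doses on both species. Recheck negatives at 120 hours, and reject any candidate that becomes infected.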